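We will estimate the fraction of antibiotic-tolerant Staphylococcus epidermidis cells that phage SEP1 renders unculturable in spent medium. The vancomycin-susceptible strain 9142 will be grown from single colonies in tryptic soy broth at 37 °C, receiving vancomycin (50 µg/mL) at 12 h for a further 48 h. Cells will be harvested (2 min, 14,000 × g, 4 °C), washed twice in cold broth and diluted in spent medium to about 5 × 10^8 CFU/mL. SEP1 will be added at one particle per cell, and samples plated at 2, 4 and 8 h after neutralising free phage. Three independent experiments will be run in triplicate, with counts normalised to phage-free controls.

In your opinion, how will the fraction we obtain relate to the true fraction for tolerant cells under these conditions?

I first want to know which cells the phage will meet. Could vancomycin have selected resistant bacteria? To matter, they would have to make up a sizeable share of the harvest. But 50 µg/mL is far above a susceptible strain's inhibitory concentration, and staphylococci need multiple mutations or acquired genes to grow at that level. A single-colony culture has no gene donor, and by 12 h it is near stationary phase, leaving a rare mutant little room to expand. The survivors should be susceptible cells that tolerate the drug because they are barely growing.

Next I ask whether the control really cancels everything but the phage. Both arms share the drug exposure, cold washes and spent medium, so losses from those steps divide out. Regrowth in the control could inflate apparent killing, but dense cells in exhausted medium should grow little in 8 h. The neutralisation step also cancels when both arms go through it.

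What does differ is that treated cells can carry phage onto the plate. Neutralising free phage prevents new infections there, but an already infected cell might lyse only when fresh nutrients revive it. That could matter greatly if I were claiming lysis in the spent medium itself. Here the quantity is cells rendered unculturable, and such a cell properly belongs in it.

I therefore expect one minus the treated-to-control count ratio to be a fair estimate of the true fraction at each time point, within plating error and without a substantial systematic bias. It applies to this vancomycin-tolerant population at the stated dose. At one particle per cell, random adsorption reaches at most about 63% of cells in the first round, so survivors need not be refractory to SEP1, but that is part of the conditions being measured.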